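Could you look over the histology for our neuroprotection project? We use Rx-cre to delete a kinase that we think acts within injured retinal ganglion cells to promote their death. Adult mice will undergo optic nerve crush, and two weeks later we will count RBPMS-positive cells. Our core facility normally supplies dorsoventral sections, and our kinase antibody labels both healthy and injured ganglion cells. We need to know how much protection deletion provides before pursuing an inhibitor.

The routine dorsoventral series could understate your protection. Rx-cre can recombine fully in nasal retina and only patchily along the plane you would sample. Ganglion cells that keep the kinase should die as usual, so deletion in half the cells would show roughly half the benefit.

Mark the eyes in place and note their side. First stain oriented, uninjured wholemounts for the kinase, because selective survival after crush would distort the deletion map. The nasal preference is a qualitative finding from a single colony, so use whichever region proves fully deleted in yours.

If that region is nasal, request nasotemporal sections near the optic nerve head, or count oriented wholemounts by quadrant. Express survival relative to uninjured retina of the same genotype, region and eccentricity. Make the nasal comparison between genotypes your primary result, and list the other regions separately.

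Finally, co-stain for RBPMS and the kinase. If protection is cell-autonomous, kinase-negative cells should make up a larger share of the mosaic regions after injury.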